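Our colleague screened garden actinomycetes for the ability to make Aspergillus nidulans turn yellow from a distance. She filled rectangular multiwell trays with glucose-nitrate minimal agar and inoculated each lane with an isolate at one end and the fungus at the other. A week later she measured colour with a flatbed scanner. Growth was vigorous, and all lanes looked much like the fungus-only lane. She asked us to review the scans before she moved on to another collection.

Filling every lane with one growth medium is the usual approach, but it produces mycelium so dense that real induction can be nearly invisible. Minimal medium is already rich enough to do this. A likely explanation is that the arriving inducer is spread over too much biomass. These isolates should therefore be retested before any is recorded as inactive.

The essential revision is to make the fungus cross unfed agar. She should refill the trays with agar containing 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre, adding no carbon or nitrogen source. Two 15 mm holes in each lane then hold the food. One takes M79 agar for the isolate, and the other takes Aspergillus minimal agar with 1% glucose, 10 mM nitrate and any necessary supplements.

Each plug receives 1 µL of spores, at 5 × 10⁸/mL for bacteria and 5 × 10⁶/mL for the fungus. She should first try several spacings with Streptomyces rapamycinicus, a known inducer, and adopt one at which colour precedes contact. Every batch needs that positive control and a fungus-only lane to detect starvation pigment.

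After roughly seven days at 30°C, she should score the thin growth facing each isolate against the growth behind the fungal plug. A weak positive control calls for sparser fungus before any negatives are trusted.

Hits need repeating with the bacterium enclosed in dialysis tubing, because scanners miss fine hyphae. Paler colour is normal there. She should also divide those lanes into 1 cm squares, extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20), and compare absorbance at 400 nm with LC-MS measurements of orsellinic and lecanoric acid.

Experience with this arrangement is qualitative and limited to one pairing, with density and nutrition still confounded. Running the positive control in both tray formats will check its value here. Hits will not prove that the same signalling happens in the garden.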